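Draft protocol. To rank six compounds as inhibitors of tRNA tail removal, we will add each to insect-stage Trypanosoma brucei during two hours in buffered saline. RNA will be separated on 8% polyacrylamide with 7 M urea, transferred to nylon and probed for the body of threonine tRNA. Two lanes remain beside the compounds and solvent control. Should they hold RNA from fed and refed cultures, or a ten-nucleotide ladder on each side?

Comments. Those lanes have to tell you which of two almost equally long molecules is which. A ladder can do that only if length decides their order. When the difference is a few percent, any structure that survives denaturation may matter more.

Your two molecules are the tRNA with and without CCA. Read against a ladder, the upper band would be called intact. A compound that protects the tail would weaken that band and seem to promote trimming, so your best inhibitor would rank last.

Choose the fed and refed samples. In this system, tailless threonine tRNA migrates more slowly than intact tRNA, although it has lost three nucleotides. Folding may be responsible, but that is unproven. The reference cultures support an assignment, which must then be confirmed at the 3′ end.

1. Run fed, starved and refed RNA together. Expect the upper band to appear with starvation and fade rapidly on refeeding.
2. On a separate gel, compare deacylated starved RNA before and after treatment with CCA-adding enzyme. The upper band should move down to the mature position.
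3. Sequence the reference samples and check that tailless reads rise when that band appears.
4. Once these agree, rank the compounds by upper signal divided by upper plus lower signal. The smallest value marks the strongest inhibition.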